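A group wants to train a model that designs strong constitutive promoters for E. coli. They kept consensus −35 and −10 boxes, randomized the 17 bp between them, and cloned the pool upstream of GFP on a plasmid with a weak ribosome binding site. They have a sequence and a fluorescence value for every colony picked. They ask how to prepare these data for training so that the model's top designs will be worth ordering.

Consensus boxes at optimal spacing make every variant potentially very strong, yet each had to let a cell form a colony before it could enter the training set.

Let f(x) be the designed distribution of strengths, s(x) the probability of surviving cloning, and S the average survival. Picked colonies follow f(x)s(x)/S. Wherever s(x) is zero, no amount of picking supplies data, although the remaining histogram looks plausible. Similarly, a motif with starting frequency p and carrier survival m appears at frequency pm/S. A motif that rescues cells by dampening transcription therefore becomes common, and a model could mistake it for good design.

Colony yield is proportional to S, so controls can expose both effects.

1. Build a library with a suboptimal spacer, such as 15 bp, and another containing the randomized region without boxes. Assemble both alongside the original, in replicate, with matched DNA amounts and competent cells.
2. Estimate S as library yield divided by control yield. A deficit beyond replicate variation suggests selection, which can remove most variants.
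3. Sequence several dozen clones from each. Compare motif frequencies with the promoterless library, which captures synthesis bias, and with 1/4^k for k specified bases at a fixed position. Contrasting bright and dim clones hides enrichment common to both.
4. Rebuild at another translation strength, recloning the best promoter as a reference. Stronger promoters appearing only with weaker translation implicate protein burden. An unchanged ceiling may still be false, because transcription or the RNA may cause the harm.
5. Fix each enriched motif in an otherwise random library and measure its effect on output.

Evidence for this loss comes from one host, vector and reporter, so let the controls decide. If they match the library, train normally. Otherwise, restrict predictions to recoverable promoters and treat the top value as a lower bound. Repression until measurement, single-copy constructs and unrelated reporters are untested remedies, acceptable only once yield and composition approach the controls.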